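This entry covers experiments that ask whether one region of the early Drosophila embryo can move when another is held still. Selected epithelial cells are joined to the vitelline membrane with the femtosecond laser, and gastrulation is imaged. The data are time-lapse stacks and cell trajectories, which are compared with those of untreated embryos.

Trajectories arise as the invaginating mesoderm draws lateral tissue ventrally. A flat trace means either that a cell is held or that little is pulling it yet, so weak and durable bonds initially look identical.

1. **Focus where the epithelium touches the vitelline membrane.** Bonds made here last through invagination. The tempting target, cytoplasm 2–5 μm further in, yields bonds that later separate and let movement recover.
2. **Start at about 200 mW at the back aperture for 40 ms.** Use 1,030 nm, 50 MHz and a filled 1.1 NA water objective. Joining takes less power and more time than cutting.
3. **Refocus along each anterior–posterior row.** Otherwise, curvature carries the interface away from the focus.
4. **Inspect kymographs across every row for the full invagination period.** The depth advice comes from experience, failure rates are unmeasured, and tissue can tear free.
5. **Stop treating a row as fixed once it moves ventrally.** Later frames no longer test the restraint. Adjust depth first when repeating.
6. **Recalibrate for different optics, stages or species.** These settings may not transfer.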